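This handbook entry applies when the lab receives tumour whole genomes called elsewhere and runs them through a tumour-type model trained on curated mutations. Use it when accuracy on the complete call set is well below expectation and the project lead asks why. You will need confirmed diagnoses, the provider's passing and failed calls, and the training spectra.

Check for a single systematic artefact before reporting diffuse noise. One can account for most of the loss.

1. Score identical tumours with and without filtering, using fixed weights and averaging any subsampled runs. This establishes the gap.
2. Rank the 96 trinucleotide classes by excess in failed calls over passing and training calls, matching tumour types. Technical errors tend to recur across unrelated diagnoses.
3. Examine the leaders for single-base repeats, because three bases may hide the relevant context.
4. **Exclude each candidate alone and rescore.** Select by flag or context to preserve true mutations. Report accuracy regained divided by the gap. Leaving other failures in reveals how much this one matters.
5. Verify on held-out tumours against an equally large exclusion of other failed calls, to rule out chance and sheer numbers. Combine candidates progressively if none dominates.
6. Apply all filters for real predictions, since targeted recovery is partial.

Evidence is sparse and may not extend to exomes or other platforms, so record the share for each provider.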